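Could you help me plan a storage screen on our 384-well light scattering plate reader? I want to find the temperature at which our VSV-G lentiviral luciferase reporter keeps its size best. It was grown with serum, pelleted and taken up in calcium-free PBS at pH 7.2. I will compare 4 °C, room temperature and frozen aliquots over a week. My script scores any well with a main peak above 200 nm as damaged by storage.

Measure fresh wells first, because your script may fail them all. With scarce serum per virion, this vector can already form clusters around 400-500 nm, whichever instrument reads it, and these may still be active.

On day zero, cross several vector dilutions with 0-10% serum below pH 7.4, including virus-free wells. A large peak that recedes as serum per virion rises suggests self-aggregation. Since serum itself scatters, confirm that the dispersed signal passes a 0.2 µm filter.

The expected sizes are approximate, so score storage changes against your own baseline at matched composition.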